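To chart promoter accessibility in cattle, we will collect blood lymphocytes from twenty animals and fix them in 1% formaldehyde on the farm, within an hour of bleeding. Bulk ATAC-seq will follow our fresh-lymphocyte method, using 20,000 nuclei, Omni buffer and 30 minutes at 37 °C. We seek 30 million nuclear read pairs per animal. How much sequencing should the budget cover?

Review: Many readers would worry about cells deteriorating on the journey, but prompt fixation answers that. My concern is a setting validated in one circumstance and assumed for another, although materials differ in the range over which they work. A drug dispersed in an acid-resistant polymer can pass a release test at standard pH and falter at the lower pH of a fed monkey's intestine, where the polymer hardly dissolves. Here the fresh-cell temperature may blunt promoter signal in fixed nuclei, so you could be budgeting for needlessly weak libraries.

In human lymphoblastoid nuclei, fixation makes 55 °C the better promoter condition, raising transcription start site enrichment about 1.5-fold, whereas native nuclei do worse. It also brings more mitochondrial reads and slightly less enhancer coverage. For cattle this is only a suspicion, so first tagment fixed aliquots at both temperatures for 30 minutes, measuring enrichment, mitochondrial fraction and reads in pooled peaks. If 55 °C wins, use it for every animal, and divide 30 million by one minus its mitochondrial fraction. At one half, that means at least 60 million pairs each.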